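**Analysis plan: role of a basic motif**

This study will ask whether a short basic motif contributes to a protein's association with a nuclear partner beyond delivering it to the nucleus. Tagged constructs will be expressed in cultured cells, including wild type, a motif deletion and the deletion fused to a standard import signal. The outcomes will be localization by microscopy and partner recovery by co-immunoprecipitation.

Partner recovery reflects both access to the nucleus and association once there. For tagged VIN3 and VAL1 overexpressed in HEK293T cells, an added signal restores recovery even though a nuclear point mutant loses most or all of it. Rescue will therefore not justify an import-only conclusion here.

Our primary comparison will be wild type against an alanine substitution at the import core's importin-tolerant third position, with no added signal, matched inputs and nuclear localization confirmed by imaging. Unchanged recovery will count as inconclusive. Lost recovery will trigger direct binding assays.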